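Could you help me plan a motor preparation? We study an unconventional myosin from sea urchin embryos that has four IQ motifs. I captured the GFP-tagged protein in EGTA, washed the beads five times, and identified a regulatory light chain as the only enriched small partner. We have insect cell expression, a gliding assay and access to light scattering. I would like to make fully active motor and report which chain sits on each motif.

Treat the regulatory chain as your tightest binder, with the other occupants still unknown. Five washes can remove calmodulin completely in EGTA, even if it occupies most sites on the active motor in EGTA. Steps 1 and 3 matter most.

1. Perform parallel pulldowns with 1 mM EGTA and 1 mM calcium, each with an IQ-deleted control. Pursue hits from both, and include calmodulin even if neither recovers it.

2. Express the heavy chain together with the regulatory chain and calmodulin. Add free calmodulin during purification.

3. Measure gliding in EGTA while titrating each chain alone and both together, taking calmodulin from 0 to about 10 µM. Fit rising curves to v = v0 + (vmax − v0)C/(EC50 + C). Here C is the added concentration, v0 the unsupplemented speed, vmax the plateau, and EC50 the concentration giving half the gain. Rescue points to empty sites. If extra regulatory chain weakens the rescue, it probably competes with calmodulin, so provide it solely by coexpression and keep calmodulin saturating. Do not add calcium just because it improved recovery, as it can slow motors or strip calmodulin.

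4. Fuse each motif to a soluble carrier and coexpress it with each candidate. Stoichiometric copurification marks a tight site. A negative result settles nothing, because isolated motifs can bind poorly.

5. Pellet the motor with actin to remove free chains, and determine the light-chain ratio using purified standards of each. Avoid calibrating the heavy chain with albumin, which can distort the count. Get the total from the complex's mass, using gentle crosslinking in a glycerol gradient, then size exclusion with multiangle light scattering. You need both ratio and mass because the chains weigh about the same.

6. Confirm that recruitment in cells requires the IQ motifs, since a nonnative combination can also reach full speed.

Label unmapped positions as inferred, and remember that tissues may differ. If the purified neck proves full and additions change nothing, omit the supplements.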